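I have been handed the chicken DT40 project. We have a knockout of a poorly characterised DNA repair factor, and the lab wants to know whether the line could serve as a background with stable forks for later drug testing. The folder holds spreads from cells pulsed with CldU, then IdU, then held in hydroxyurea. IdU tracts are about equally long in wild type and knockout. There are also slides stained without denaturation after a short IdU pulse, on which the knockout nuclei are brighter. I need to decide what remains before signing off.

Those bright nuclei bother me. If a nuclease removed just one nascent strand from a reversed fork, its labelled partner would still stain along its whole length. I need to digest that survivor with S1 nuclease before trusting the measurements.

I will stall both lines with and without 50 µM mirin to inhibit MRE11, and keep unstalled controls. DT40 grows in suspension, so permeabilisation in buffered 0.5% Triton X-100 will need adapting, with gentle spins between washes. Half of each sample gets 20 U/mL S1 in zinc-containing acetate buffer, pH 4.6, for 30 minutes at 37°C. The other half gets buffer alone. Then I wash, spread and measure IdU in two-colour fibres.

If knockout tracts fall below wild type only after digestion, and mirin restores them, that supports degradation. Since S1 also cuts gaps, I want mirin to dim the nascent staining too, at a time when neutral comets show no breaks.

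The evidence for this approach comes from one fibroblast line, so I must establish the effect size in DT40 myself.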